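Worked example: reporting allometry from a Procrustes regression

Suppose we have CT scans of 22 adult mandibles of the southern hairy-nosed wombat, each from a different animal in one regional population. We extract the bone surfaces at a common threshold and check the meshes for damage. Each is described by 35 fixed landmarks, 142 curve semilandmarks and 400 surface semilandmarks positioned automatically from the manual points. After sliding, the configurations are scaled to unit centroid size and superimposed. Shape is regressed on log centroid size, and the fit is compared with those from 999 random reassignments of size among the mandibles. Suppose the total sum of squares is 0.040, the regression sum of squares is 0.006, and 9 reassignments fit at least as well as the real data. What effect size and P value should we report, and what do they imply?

Let's follow one mandible through the analysis. It grew and remodelled during the animal's life, but as mineralised bone it changes negligibly while being scanned. We extract its surface at the same threshold as the others, check for damage and scale it to unit size. Scaling removes size itself but keeps any proportions that go with being large, so the feature we want survives.

Our mandible now carries 577 points, most positioned from the manual ones. Could we be counting the same information hundreds of times? The points are certainly correlated, and treating them as independent observations would exaggerate significance. But in each permutation the mandible keeps its whole configuration and simply receives another animal's size. The same correlations are present in the real fit and all 999 shuffled fits, so the test rests on 22 independent animals. Dense sampling does give broad surfaces more weight, which defines the shape we are measuring without invalidating the P value.

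We might also ask whether a small sample could produce this fit by chance. With one predictor and 22 specimens, shuffled sizes explain on average 1/21 of the variation, or about 4.8%. Our fit is 0.006/0.040, or 15%, about three times that. The raw figure is therefore somewhat optimistic, with an adjusted value near 11%, but the permutation test already allows for chance fit.

So we report R² = 0.15 and, counting the observed arrangement, P = (9 + 1)/(999 + 1) = 0.01. The corresponding pseudo-F is 0.006/(0.034/20), or about 3.5, on 1 and 20 degrees of freedom. We have good evidence of modest static allometry among adults of this population. Size accounts for about 15% of the sampled shape variation, leaving 85% to other individual differences and measurement error.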